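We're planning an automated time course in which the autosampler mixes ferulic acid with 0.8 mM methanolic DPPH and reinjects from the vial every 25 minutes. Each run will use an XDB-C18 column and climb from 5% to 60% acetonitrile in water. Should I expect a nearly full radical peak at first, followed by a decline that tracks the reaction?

Run fresh DPPH alone first, under both your gradient and isocratic 60% acetonitrile, with matching flow and volume and no acetic acid. Your aqueous start can convert radical to DPPH-H, so even the earliest peak could be missing.

If the gradient shows less radical at 517 nm and more DPPH-H at 330 nm, locate their ratio's plateau between 0.5 and 2.5 mM, checking for detector saturation. Try a final concentration on it, such as 2.5 mM when it starts at 2 mM. Repeat the check, then reference each time point to a same-gradient DPPH-only control.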